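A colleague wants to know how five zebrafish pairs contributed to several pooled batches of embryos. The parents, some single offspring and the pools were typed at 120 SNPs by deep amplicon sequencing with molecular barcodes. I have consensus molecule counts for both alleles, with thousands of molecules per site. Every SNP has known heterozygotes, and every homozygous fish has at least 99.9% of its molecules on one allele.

Before choosing a frequency estimate, I ask what an absent allele looks like. With mass spectrometry peaks, it often receives a small area that pushes homozygotes inward. There I would subtract each area's uncertainty and anchor the pools to all three genotype means.

These homozygotes are already within 0.001 of the ends of the scale. There is no background worth removing and no displaced endpoint to repair, so ordinary count proportions will serve.

I will drop poorly covered sites and estimate any allele bias as k, the mean A/B count ratio in heterozygotes at each SNP. A pool's B frequency is then kB/(A + kB), which reduces to B/(A + B) when the alleles are recovered equally. Each pair's expected frequency is its number of B alleles divided by four. I will fit the pool frequencies to those expectations by nonnegative least squares and rescale the five contributions to sum to one. Finally, I will look through the residuals for badly behaved markers before sending the estimates back.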